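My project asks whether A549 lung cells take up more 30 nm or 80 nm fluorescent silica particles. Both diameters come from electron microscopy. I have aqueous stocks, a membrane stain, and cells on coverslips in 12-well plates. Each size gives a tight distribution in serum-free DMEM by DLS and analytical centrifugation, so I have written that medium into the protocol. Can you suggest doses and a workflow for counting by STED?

Use DMEM with 10% fetal bovine serum for the exposure. Despite tight distributions in suspension, silica without serum can agglomerate on cells into lumps micrometres wide. They saturate the photodiodes and cannot be split by watershed, and weaker excitation hides the single particles.

1. Match particle numbers using N = C/(ρπd³/6), where C is mass concentration, d is diameter, and ρ is about 1.8 g/cm³. For 9 × 10¹⁰ particles/mL, you need about 2.3 and 43 µg/mL respectively.
2. Replace the medium with 1 mL of fresh suspension per well. After five hours at 37 °C under CO₂, wash twice and fix.
3. Inspect pilot cells for discrete spots, since serum proteins can mask small particles in DLS. Reduce the dose if you see surface lumps, and check lactate dehydrogenase release for membrane damage.
4. Take whole-cell stacks with 30 nm pixels and 130 nm steps. Deconvolve, apply Otsu thresholds and watershed, and retain objects fully inside the membrane outline.

Report objects taken up with serum, remembering that one spot may conceal several 30 nm particles.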